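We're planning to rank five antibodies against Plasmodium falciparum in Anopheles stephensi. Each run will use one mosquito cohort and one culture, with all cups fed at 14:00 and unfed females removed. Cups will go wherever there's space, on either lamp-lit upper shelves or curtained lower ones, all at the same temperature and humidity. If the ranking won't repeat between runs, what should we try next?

Most people would blame variable cultures, but within each run all five antibodies face the same one.

I'd look at the housing, which you are letting vary between cups. When a background condition affects the outcome and is reassigned in each run, it favours different treatments each time. Equal feeding opportunities won't necessarily cancel it, because it may act through something other than intake.

Your curtains make light such a condition. An antibody placed behind them could look weak in one run, then strong when it lands under a lamp, and you might discard a good candidate.

In Anopheles coluzzii, darkness from a few hours before feeding until the next morning raises oocyst prevalence and intensity, even at the same feeding hour and with similar meals. Nobody knows why, and for your species it is only a suspicion. Test it by splitting untreated mosquitoes from one cohort and culture between dark and lit cups in one incubator, over several feeds. If it applies, the dark cups should be more infected. Meanwhile, enclose all assay cups identically from three hours before the meal until about 18 hours after, and put controls and every antibody on each shelf you use.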